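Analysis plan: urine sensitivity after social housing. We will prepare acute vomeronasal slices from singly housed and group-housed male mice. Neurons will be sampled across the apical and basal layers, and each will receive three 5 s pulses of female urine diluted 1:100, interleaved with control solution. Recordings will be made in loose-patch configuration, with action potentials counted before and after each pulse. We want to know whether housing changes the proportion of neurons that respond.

We will keep diluted urine as the stimulus. It becomes a poor choice when the aim is to measure partial inhibition of a voltage-clamped sensory current, because it evokes only a few picoamperes at −70 mV and a modest block disappears into noise. That job calls for screening apical neurons with 10 nM 17β-estradiol 3,17-disulfate (E1050), which can give around 500 pA.

Our readout, however, is a spike count. These neurons have such high input resistance that a few picoamperes can make them fire, and the spikes are readily detected. Urine also activates a broad population, which is what our question concerns.

The analysis will therefore proceed as usual.

1. Subtract baseline firing from firing in a fixed window after each pulse.
2. Classify responders, blind to housing, using a threshold set in advance and requiring a response on at least two pulses.
3. Apply the same rule to control pulses to estimate false positives.
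4. Compare groups by mixed-effects logistic regression, with mouse as a random effect, and report a confidence interval.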